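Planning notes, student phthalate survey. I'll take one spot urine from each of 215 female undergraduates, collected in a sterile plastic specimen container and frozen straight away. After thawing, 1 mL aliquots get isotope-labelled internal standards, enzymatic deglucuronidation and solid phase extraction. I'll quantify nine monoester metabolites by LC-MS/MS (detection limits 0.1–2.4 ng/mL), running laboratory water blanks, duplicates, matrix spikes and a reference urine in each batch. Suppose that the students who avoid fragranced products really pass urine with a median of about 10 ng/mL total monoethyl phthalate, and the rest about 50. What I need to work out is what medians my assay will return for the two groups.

Your method was developed for human urine, and it relies on a few properties of that material. The metabolites must be present as free monoesters or cleavable glucuronides, and the sample must have little esterase activity to turn stray phthalate diesters into the compounds you measure.

That last point is worth considering because you are collecting into plastic. In serum or breast milk, esterases can convert contaminating diesters into monoesters, and a water blank would miss this because it lacks those enzymes. Urine has very little such activity, however, and you are freezing it immediately. Specimen cups are also usually polypropylene or polyethylene, which do not need phthalate plasticisers. Contamination would have to add several ng/mL of monoethyl phthalate itself to distort your lower group noticeably, and that is unlikely here. The usual E. coli glucuronidase preserves this advantage, whereas crude snail preparations can hydrolyse diesters.

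The other question is whether you recover the total. Much of the monoethyl phthalate in urine is already unconjugated, so even a somewhat incomplete digestion would cost you little. Urine does vary in salt content and ion suppression, but labelled monoethyl phthalate added before extraction tracks both suppression and extraction losses. Your spikes and reference urine would expose a substantial failure. Sensitivity is also adequate, since 10 ng/mL is about four times even your highest detection limit, and a few non-detects in the lower tail would not move the median.

You should get medians of about 10 ng/mL for the students who avoid fragranced products and about 50 ng/mL for the rest, preserving the roughly fivefold difference. As a rough allowance, expect analytical error of 10–15%, or about 9–11 and 43–57 ng/mL. Your samples are the material this assay was designed for, and no correction is needed.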